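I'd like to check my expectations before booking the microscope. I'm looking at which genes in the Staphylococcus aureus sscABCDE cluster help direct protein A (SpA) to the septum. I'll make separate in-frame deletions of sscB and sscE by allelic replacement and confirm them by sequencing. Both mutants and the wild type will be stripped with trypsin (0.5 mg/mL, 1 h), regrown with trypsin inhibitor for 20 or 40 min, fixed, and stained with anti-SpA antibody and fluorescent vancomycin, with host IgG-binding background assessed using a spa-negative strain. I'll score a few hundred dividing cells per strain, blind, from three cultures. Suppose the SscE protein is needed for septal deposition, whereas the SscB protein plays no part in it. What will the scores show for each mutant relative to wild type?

The first thing I notice is that sscB lies upstream of sscE, so could removing it silence sscE and make both mutants look defective? That would take something like a cassette interrupting transcription, a frameshift disturbing coupled translation, or loss of an internal promoter. Your sequenced, in-frame deletions avoid the first two, and there's no particular reason to suspect the third. I'd expect SscE to be made normally in the sscB mutant.

So the sscB mutant should score like wild type. Trypsin clears the old surface SpA, and at 20 minutes the new protein should appear mainly at the cross-wall and division sites outlined by vancomycin. By 40 minutes it should cover more of the surface as cells divide and separate.

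The sscE mutant should have a clearly lower fraction of dividing cells with septal SpA, with the remaining signal weak, patchy or peripheral. The contrast will probably be sharpest at 20 minutes, before wild-type staining spreads. Go ahead and book the microscope.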